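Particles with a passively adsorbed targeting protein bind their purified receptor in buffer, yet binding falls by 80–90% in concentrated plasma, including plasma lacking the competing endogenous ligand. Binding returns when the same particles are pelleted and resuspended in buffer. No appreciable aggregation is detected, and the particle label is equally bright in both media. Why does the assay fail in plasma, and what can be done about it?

The likeliest cause is reversible masking by a loose layer of plasma proteins (a soft corona), which forms even in depleted plasma and dissociates in buffer. The low signal may therefore reflect real accessibility. Recovery argues against the targeting protein being stripped off, since it would be discarded with the supernatant.

To test this, titrate receptor in 0, 10, 50 and 90% depleted plasma. A falling plateau supports masking, whereas a rightward shift suggests residual ligand or another competitor, such as soluble receptor, which you could deplete. Include the labelled targeting protein alone to check whether interference requires the particle.

The most promising remedy is to attach the protein in a defined orientation on a PEG spacer (about 5 kDa), backfilling with shorter PEG (1–2 kDa) or a zwitterionic coating, then retest in plasma. For detection alone, washing or diluting is sufficient, but this is likely to overestimate targeting in blood, so report both buffer and plasma values.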